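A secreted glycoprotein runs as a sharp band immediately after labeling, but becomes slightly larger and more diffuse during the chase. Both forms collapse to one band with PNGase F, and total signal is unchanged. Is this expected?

Yes, this is normal glycan maturation. The sharp band is the ER form, carrying fairly uniform high-mannose N-glycans. In the Golgi these become complex glycans with variable branching and sialylation, making the band larger and more diffuse. Collapse with PNGase F places the difference in the N-glycans, and constant total signal indicates no appreciable degradation.

For a maturation rate, plot the upper form as a fraction of both against chase time, drawing the box wide enough to include the whole smear.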